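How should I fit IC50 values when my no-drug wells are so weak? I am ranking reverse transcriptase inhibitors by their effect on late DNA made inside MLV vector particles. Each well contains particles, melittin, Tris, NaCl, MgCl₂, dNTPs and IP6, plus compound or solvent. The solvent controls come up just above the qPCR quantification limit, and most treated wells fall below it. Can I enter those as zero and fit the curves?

Those fits would make modest inhibition look complete and could scramble your ranking. Your baseline is probably low because the wells lack ribonucleotides. Permeabilized MLV makes very little long DNA on dNTPs and IP6 alone, so repair the reaction first.

1. Prepare a 2x mix with 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP from neutralized stocks. This is the change that matters. ATP or CTP alone at 13.4 mM, giving 6.7 mM in the well, also works.

2. In the same mix, include 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 104 µM dATP, 120 µM dCTP, 92 µM dGTP, 160 µM dTTP, 80 µM IP6 and 12.5 µg/mL melittin. Do not add magnesium to offset chelation unless you have tested it.

3. Digest leftover plasmid in the particles with DNase, and inactivate the enzyme.

4. Assemble 10 µL of mix, 8 µL of particles and 2 µL of water containing compound or matched solvent.

5. Hold at 37 °C for 10 hours. Do a time course before extending this, as early and intermediate products can decline.

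6. Purify the DNA on columns and quantify early, intermediate and late targets. Check for long products by endpoint PCR.

7. Include separate wells lacking ribonucleotides, IP6, melittin or dNTPs, and one with AZT triphosphate. All should read well below the complete reaction.

8. When solvent controls sit comfortably above the quantification limit, normalize to them and fit your curves. Report the nucleotide concentrations with the IC50 values.

Resist trying to lift the baseline with GTP, UTP or lots of IP6 instead. They stabilize cores, but stability does not predict DNA output.

This requirement has no known mechanism and rests on a single MLV buffer system. Your wells without ribonucleotides will show how much it matters in your hands.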